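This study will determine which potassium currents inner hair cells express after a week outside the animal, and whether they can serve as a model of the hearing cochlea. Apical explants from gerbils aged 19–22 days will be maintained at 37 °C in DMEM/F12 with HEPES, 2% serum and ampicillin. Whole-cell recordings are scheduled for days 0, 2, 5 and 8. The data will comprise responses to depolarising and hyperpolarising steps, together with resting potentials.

We expect recordable but regressed cells on day 8, because millimolar calcium suppresses the resting transducer current that maintains maturity. Fast BK current should vanish around day 5, leaving the slow delayed rectifier, while immature I_K1 should reach roughly 100 pA by day 8.

We will therefore culture each animal's second ear at an endolymph-like 40 µM free calcium, using about 2.2 mM HEDTA and verifying the concentration. Greater resting transducer current should preserve more BK current.

The primary outcome will be current near −25 mV, 0.7–1 ms after leaving −84 mV. Subtracting this from the 160 ms value will give the delayed rectifier. I_K1 will be identified as inwardly rectifying current activated by hyperpolarisation from −64 mV, with leak fitted away from very negative voltages. KCNQ4 current will be peak minus steady deactivating current at −124 mV.

Both media will be compared with each other and with day 0. Resting potential will not define maturity, since it can conceal these changes. Existing evidence is sparse, so our time course will test the expected timings.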